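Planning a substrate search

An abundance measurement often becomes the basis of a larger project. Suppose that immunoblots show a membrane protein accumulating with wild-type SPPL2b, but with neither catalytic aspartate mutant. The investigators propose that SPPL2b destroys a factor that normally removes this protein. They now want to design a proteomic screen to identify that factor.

The screen assumes a cleavage event that has not been demonstrated. Catalytic aspartates may also bind and protect an intact partner, in which case the same blots would arise with no intermediate factor to find.

Before screening, obtain a PAL-motif mutant that retains both aspartates, is normally expressed and localized, and leaves a known substrate uncut. Compare it with the existing constructs, empty vector and an active mutant altered near an aspartate. Estimate the retained effect, R = (mutant − vector)/(wild type − vector), with a confidence interval. Measure co-immunoprecipitation per amount of target recovered, using a relative from the same compartment as a control.

The outcome determines the project. If any inactive mutant has R near one, a substrate search will not explain the accumulation, and binding, mRNA and turnover deserve attention instead. If all inactive mutants bind without causing accumulation, the screen is reasonable. If all lose both properties, its premise remains untested. Only one protease and partner underpin this precaution, so the behavior of each new PAL mutant must be measured.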